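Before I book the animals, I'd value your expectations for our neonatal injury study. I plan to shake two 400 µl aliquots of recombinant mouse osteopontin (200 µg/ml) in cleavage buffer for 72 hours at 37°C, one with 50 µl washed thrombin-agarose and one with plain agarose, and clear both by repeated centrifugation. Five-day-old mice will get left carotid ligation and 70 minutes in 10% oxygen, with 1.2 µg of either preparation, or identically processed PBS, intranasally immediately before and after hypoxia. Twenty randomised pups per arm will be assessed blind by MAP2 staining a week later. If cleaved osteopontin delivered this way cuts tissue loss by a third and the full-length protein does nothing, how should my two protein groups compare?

Let's follow the protein through the tube. Thrombin beads are usually used on fusion proteins with an exposed linker, so they rely on an accessible site. Osteopontin is largely disordered and is a natural thrombin substrate, so it qualifies. Could cleavage still be incomplete? We have only 80 µg facing 50 µl of resin for three days, which should be ample. A substantial fraction would have to remain intact to blunt the effect, and that is unlikely.

Could three days of warm shaking spoil the protein? Osteopontin has little folded structure to lose, although contaminating proteases could nick it. One gel of both preparations against starting material would confirm cleavage, recovery and an intact control before dosing.

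We might also carry thrombin into the pups, but it is covalently attached, washed and spun out. Traces in a roughly 6 µl nasal dose are unlikely to offset a benefit this large.

On your assumption, we expect the cleaved group to lose about a third less tissue than the full-length group, which should resemble PBS. If PBS pups lose 30%, for example, we would see about 30% with full-length protein and 20% with cleaved protein. I would keep the preparation as planned.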